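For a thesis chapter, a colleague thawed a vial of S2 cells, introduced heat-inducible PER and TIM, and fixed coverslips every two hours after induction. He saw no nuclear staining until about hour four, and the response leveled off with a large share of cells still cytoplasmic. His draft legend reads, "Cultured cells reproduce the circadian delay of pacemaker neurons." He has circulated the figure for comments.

The legend goes beyond the experiment. Late, partial entry is also what you would expect from too little importin α1, the adaptor that binds TIM and so admits PER. Its supply appears to differ among S2 sublines, though that is largely inferred. Raising it in flies does not seem to alter period, so this delay could belong to the thawed stock.

The essential addition is a side-by-side transfection of PER and TIM with either constitutively expressed, full-length importin α1 or empty vector. Induce about two days later for 30 minutes at 37°C. Fix hourly from zero to four hours, then at six and eight. Count at least 100 cells per condition on coded slides, distinguishing nuclear from uniform staining, and blot the stock for endogenous importin α1.

If supplementation advances onset or raises the plateau, state that import capacity limits entry. Meanwhile, the legend should read, "Entry was delayed and partial, possibly reflecting low importin α1." A regulated delay may still exist, but linking it to the clock requires work in pacemaker neurons.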